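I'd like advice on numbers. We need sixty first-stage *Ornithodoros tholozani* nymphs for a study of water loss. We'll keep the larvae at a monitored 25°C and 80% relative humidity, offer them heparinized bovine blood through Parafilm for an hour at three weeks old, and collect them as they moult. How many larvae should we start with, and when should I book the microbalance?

Drying out before the experiment would be most people's fear, but your controlled humidity covers that.

Your calculation also assumes that a fair share of very small animals will get through a step suited to larger ones. Spare animals compensate for scattered losses, but do little against an obstacle that nearly all of them share.

The membrane is such an obstacle for these larvae, probably because they are too small to attach. An estimate borrowed from older ticks would overstate your yield, and your booking could arrive with hardly anything to weigh.

Base the numbers on overnight immersion, in which the larvae survive and engorge. At 14–32 days after hatching, put groups of five straight into 100 µL of blood at 35°C. The next day, wash them three times in phosphate-buffered saline, dry them, and house the fed ones singly in ventilated tubes. Expect somewhat under a tenth to die, and others not to feed or moult. Larval yield isn't well defined, so run a few tubes first. Divide sixty by the fraction that become nymphs, add a margin, and book the balance from their moulting time.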